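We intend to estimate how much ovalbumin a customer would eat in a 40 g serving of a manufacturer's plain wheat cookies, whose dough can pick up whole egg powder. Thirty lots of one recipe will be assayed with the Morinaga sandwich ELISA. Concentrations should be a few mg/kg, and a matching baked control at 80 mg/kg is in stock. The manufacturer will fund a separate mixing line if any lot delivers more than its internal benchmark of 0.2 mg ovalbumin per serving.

Intake will be calculated as true concentration multiplied by 0.040 kg, so the benchmark corresponds to 5 mg/kg. We will anchor the assay there. Its recovery in such cookies is near four fifths at 80 mg/kg but not much over a third at a few mg/kg. Adjusting by the stock control would therefore roughly halve every intake and could wrongly cancel the investment.

Reference cookies will share the product's recipe and bake, with egg incorporated in the dough at 0, 1, 2.5, 5 and 10 mg ovalbumin per kg of finished product. They will be extracted with the survey samples.

We will first try converting each reading y as c1 + (y − y1)(c2 − c1)/(y2 − y1), using the bracketing references' readings y1 and y2 and contents c1 and c2. A separately dosed 5 mg/kg batch will check the conversion. Lots beneath the lowest dosed level will be listed as under 0.04 mg per serving.

Lots within measurement uncertainty of the 5 mg/kg reference will be held and reassayed. We will recommend the separate line if any lot clearly reads above that reference, and the existing arrangement if all read clearly below it.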